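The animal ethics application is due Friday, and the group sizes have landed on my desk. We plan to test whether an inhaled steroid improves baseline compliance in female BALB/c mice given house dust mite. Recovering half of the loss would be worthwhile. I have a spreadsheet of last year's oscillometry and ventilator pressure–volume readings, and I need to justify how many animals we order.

Group size depends on the inverse square of the effect, so I must settle the endpoint first. The spreadsheet's maneuvers typically show deficits of just 3–6%, and detecting half of that would take hundreds of mice. Yet the lungs need not be nearly normal, because full-range compliance after degassing should be down by about 35%.

I will specify that endpoint, measured one to three days after the final exposure. The terminal procedure will be deep anesthesia, about five minutes each of pure oxygen ventilation and airway occlusion, slow inflation to 40 cmH₂O, and deflation to −10 cmH₂O. Compliance will be the deflation slope across a fixed 3–7 cmH₂O window.

Next I need a pilot to supply the deficit Δ and its standard deviation SD, since the old readings cannot. The formula is n ≈ 16[SD/(fΔ)]² per group. With f = 0.5, that becomes 64(SD/Δ)², four times the number needed simply to distinguish exposed mice from controls. I will state that 50% reversal is our assumption, as the expected deficit comes from untreated animals in one laboratory.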